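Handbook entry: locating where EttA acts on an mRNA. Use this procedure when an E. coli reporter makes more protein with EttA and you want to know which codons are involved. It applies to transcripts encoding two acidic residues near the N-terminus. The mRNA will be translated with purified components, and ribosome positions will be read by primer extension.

1. Prepare three reactions: buffer, 5 µM active EttA and 5 µM ATPase-deficient EttA-EQ2. Some real sites leave no toeprint in buffer, and active EttA can miss them too. EQ2 exposes them.
2. Mark the start codon in a separate retapamulin reaction, because EQ2 also holds initiating ribosomes, whatever the motif.
3. Repeat the three reactions with both acidic residues changed to Asn or Gln, since this removes a true motif band.
4. Record a band as the site only when the altered template lacks it.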